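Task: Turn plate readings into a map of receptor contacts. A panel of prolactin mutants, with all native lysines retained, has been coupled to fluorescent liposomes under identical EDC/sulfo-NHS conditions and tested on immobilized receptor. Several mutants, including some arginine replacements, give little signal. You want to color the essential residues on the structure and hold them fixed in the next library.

Verify the losses before mapping them. Random coupling can make an active mutant look dead even when its lysines are unchanged, probably because less attaches or its binding surface is hidden. Your library could therefore preserve residues that matter only to conjugation. How commonly this happens is not established.

1. Rebuild the parent and mutants with a shared terminal Avi-tag clear of the receptor interface.
2. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mm magnesium acetate at 30 °C for two hours. Remove all free biotin and verify labeling by neutravidin gel shift.
3. Load aliquots of a single purified streptavidin-liposome preparation, starting near 1–4 nM protein per 1 µM total lipid. Compare at matched molar loading, without passing the signal peak, alongside blocker-only controls.
4. Map only the losses that persist, and check folding before calling them contacts.

If recloning is impractical, measure the unconjugated mutants by SPR or BLI. Mark unverified positions as unresolved, and do not fix them in the library on this evidence.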